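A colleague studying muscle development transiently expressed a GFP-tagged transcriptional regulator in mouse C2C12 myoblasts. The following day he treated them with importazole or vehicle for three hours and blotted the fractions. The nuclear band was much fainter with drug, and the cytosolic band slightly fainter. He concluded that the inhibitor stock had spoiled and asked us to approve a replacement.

The stock may be fine. Importazole can reduce overall levels of transiently expressed proteins this quickly, masking any cytosolic build-up. He should repeat the experiment alongside a GFP fusion that stays outside the nucleus, driven by the same promoter. Import is impaired if the regulator consistently loses a larger share of its nuclear signal than either protein loses from the cytosol, without similar nuclear loss in the control. The evidence comes from HeLa cells and labs disagree, so he should blot treated and vehicle whole lysates to learn whether either protein declines in myoblasts, and whether they decline alike.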